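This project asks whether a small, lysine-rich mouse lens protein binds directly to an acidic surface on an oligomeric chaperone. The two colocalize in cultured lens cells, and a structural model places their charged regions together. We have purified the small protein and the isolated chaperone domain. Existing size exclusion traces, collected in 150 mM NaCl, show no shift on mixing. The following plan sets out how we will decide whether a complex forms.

Most investigators would next try 50 mM NaCl, retaining some salt to keep protein off the resin. We will start at 5 mM, because even 10 mM can screen a weak charged contact enough for the column to separate the partners. Losing unbound basic protein is an accepted cost.

Dialysis, incubation and chromatography will all use 20 mM HEPES, 5 mM NaCl, pH 7.2. The smaller protein will be added in twofold molar excess for five minutes on ice. Precipitation will end this approach.

The primary outcome will be co-elution on SDS-PAGE, judged against each protein injected alone. A missing free-protein peak will not be scored as binding. Each run will be followed by a high-salt wash and complete re-equilibration.

Since the starting concentration is only lightly supported, we will map stability at 10, 20, 50 and 150 mM NaCl.

To check for artifacts without a column, we will perform microscale thermophoresis in running buffer plus 0.05% Tween 20, testing whether neutralizing the proposed interface weakens binding. A positive result will not be reported as proof of binding in the lens.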